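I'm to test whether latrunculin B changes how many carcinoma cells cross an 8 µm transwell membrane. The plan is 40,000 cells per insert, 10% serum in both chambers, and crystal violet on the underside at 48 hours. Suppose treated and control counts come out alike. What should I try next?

Before raising the dose, I notice that I collect from only one of the places my target could end up. Whatever lodges elsewhere goes uncounted, and that share can vary with conditions. Bacterial surfactants extracted at the wrong acidity leave the water, yet much never reaches the solvent, probably because a layer between the liquids traps it.

My membrane is that solvent. If the drug loosens cells, extra crossing could look like no effect.

In long assays with serum on both sides, cells do cross and then drop into the well. So I'll repeat the dose and keep the plate. I'll count viable floating cells, fix the floor with 70% ethanol, and count eight fields. After scaling floor and underside counts to their areas, I'll compare each population and their sum.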